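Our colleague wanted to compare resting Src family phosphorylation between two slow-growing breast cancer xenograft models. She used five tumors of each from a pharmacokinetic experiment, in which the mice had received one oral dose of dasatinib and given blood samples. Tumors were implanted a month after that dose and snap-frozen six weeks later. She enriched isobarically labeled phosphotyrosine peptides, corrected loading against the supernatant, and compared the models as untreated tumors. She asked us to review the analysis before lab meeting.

Her reading is sound. Earlier dasatinib treatment becomes a concern when the tumors themselves have been through weeks of dosing. In that case, Src family kinases, their substrates and other drug targets can remain less phosphorylated for one to three weeks, and rapid plasma clearance is no assurance of a normal baseline.

Here the mice received a single dose a month before implantation. The drug was long gone when the tumor cells arrived, so they had no opportunity to retain it, adapt to it or be selected by it. These samples can be treated as untreated tumors, and there is no reason to add a washout series or tumor drug assays.

She should continue with the ordinary comparison. For each site, she can subtract one model's mean log2 intensity from the other's, test the difference with individual tumors as replicates, and apply Benjamini–Hochberg correction. The usual checks on freezing delay, tumor size and protein abundance still apply. She can then present the results as baseline differences between the models.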